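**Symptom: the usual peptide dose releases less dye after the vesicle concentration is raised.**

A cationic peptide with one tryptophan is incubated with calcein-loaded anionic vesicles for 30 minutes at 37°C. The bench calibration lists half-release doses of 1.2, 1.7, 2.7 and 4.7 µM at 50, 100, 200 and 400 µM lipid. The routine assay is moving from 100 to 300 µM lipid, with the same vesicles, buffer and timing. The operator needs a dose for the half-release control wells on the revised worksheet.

**Assessment:** More lipid requires more peptide for the same release, so this behaviour is expected. A line through equal-leakage doses can mislead when its slope and intercept are interpreted as actual bound peptide and a partition coefficient. Those questions call for a separate binding measurement, such as resolving tryptophan spectra. Here the worksheet needs only a dose giving the same leakage, which is exactly what the calibration measures. The ordinary linear fit is appropriate, and no spectra are needed.

**Remedy:** Fit total peptide P against lipid L, with both in µM. The listed values give P = 0.010L + 0.70. At 300 µM lipid, the control wells therefore need 3.7 µM peptide. This lies inside the calibrated range and requires no correction.

**Confirmation:** Run replicate wells at 3.7 µM alongside untreated vesicles and a detergent control for complete release. Read them at 30 minutes and confirm that release is near half. If it is far off, check the peptide and lipid stock concentrations. Recalibrate whenever the lipid composition, buffer, temperature or incubation time changes.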